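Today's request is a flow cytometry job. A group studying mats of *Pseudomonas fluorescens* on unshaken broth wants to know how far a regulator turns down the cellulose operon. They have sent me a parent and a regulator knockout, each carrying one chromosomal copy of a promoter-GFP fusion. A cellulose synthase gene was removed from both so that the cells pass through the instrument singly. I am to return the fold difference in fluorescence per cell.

Counting single cells spares me the OD600 problem, but I would still be measuring cells that cannot make cellulose. If that defect changes what the regulator knockout does, having it in both tubes will not cancel it, and I could report an effect that mats hardly show.

I will ask for the same reporter in a cellulose-producing parent and knockout, then grow all four unshaken in the mat medium at the usual temperature. I will harvest mat and broth together and disperse every sample identically. I need to check by microscopy that the mats really come apart, or my singlet gate will select mostly free-swimming cells.

After subtracting autofluorescence, I will treat each culture as one replicate. My answer will be the intact pair's ratio, with its confidence interval and absolute difference. Separately, I will test the interaction in a two-way ANOVA on log fluorescence.

I know of no evidence either way for this promoter. If the two ratios agree within tight limits, the group can keep its convenient strains for this condition.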